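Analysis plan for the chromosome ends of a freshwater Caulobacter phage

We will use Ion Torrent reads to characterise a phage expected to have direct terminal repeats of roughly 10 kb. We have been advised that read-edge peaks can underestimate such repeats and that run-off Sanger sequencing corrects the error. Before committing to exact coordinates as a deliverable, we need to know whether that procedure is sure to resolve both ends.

It should resolve them, because it bypasses the library and reads physical ends at base resolution, but each call depends on a trace showing the run-off signature.

In Ion Torrent libraries of Bacillus phages with long terminal repeats, a dominant peak at the coverage step can lie about 75 bp inside the true end, giving too short a repeat. Whether Caulobacter phages behave likewise is unsettled, so we will neither accept peaks as exact nor add a standard correction.

After confirming that reads bridge the contig ends, we will select the strongest 5′ and 3′ read edges bordering the doubled coverage. Virion DNA will be sequenced directly with outward-facing primers inside the repeat, 150–250 bp from each candidate.

We expect each signal to roughly halve where Taq adds an untemplated A, and will call the preceding base as the terminus. A trace lacking both features will prompt another primer further out, with that end listed as unresolved meanwhile. We will release exact coordinates and the recalculated repeat length once both ends show the drop and extra A.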